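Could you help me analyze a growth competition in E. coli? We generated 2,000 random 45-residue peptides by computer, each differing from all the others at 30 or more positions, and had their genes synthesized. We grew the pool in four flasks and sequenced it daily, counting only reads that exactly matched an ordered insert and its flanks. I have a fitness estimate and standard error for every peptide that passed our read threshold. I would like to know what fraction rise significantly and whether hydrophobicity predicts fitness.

You can treat each peptide as an independent observation. That becomes unsafe when mutation or library construction creates near-identical sequences that enter the table as separate rows, so that one original peptide is counted many times. Such data must first be clustered into families. Your peptides differ at 30 or more positions, and exact matching prevents mutants from adding rows, so every family would have one member.

Go ahead with the usual analysis.

1. Count the peptides that rise significantly, k, controlling the false discovery rate.
2. Divide k by the number that passed the threshold, n, and give a Wilson binomial interval based on those counts.
3. Regress fitness on hydrophobicity, weighting each peptide by 1/SE², and inspect the residuals. You do not need a family term.

Report how many of the 2,000 fell below the read threshold, since harmful peptides may have dropped out early and your rate describes only those you could measure. Describe the hits as beating the pool average, which a harmless peptide can also do.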